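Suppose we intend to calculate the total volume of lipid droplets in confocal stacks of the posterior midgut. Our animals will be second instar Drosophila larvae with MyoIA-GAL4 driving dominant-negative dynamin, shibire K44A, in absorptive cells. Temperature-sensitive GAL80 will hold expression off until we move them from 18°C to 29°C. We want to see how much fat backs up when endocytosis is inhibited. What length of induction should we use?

Begin with what a stack records. Stored lipid at time t equals the starting store, plus everything taken up or made, minus everything exported or consumed. Reducing export makes the store grow only while gains still exceed losses. Longer induction therefore guarantees nothing.

In second instars expressing K44A in absorptive cells, droplets increase by 3 hours, fill most of the posterior midgut by 6, and are almost gone by 24. Failed export probably explains the rise, but which part of the balance changes afterward is unsettled. A single stack at 24 hours cannot distinguish a gut that filled and emptied from one that never filled.

It follows that you need early and late observations. Stain with Nile red at 0, 6 and 24 hours. Warm driver-only controls identically, because temperature and growth also enter the balance. At each time, calculate excess volume as mean K44A droplet volume minus mean control droplet volume. If that excess rises and then collapses, acquire the main stacks at about 6 hours, staggering shifts to keep induction equal.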